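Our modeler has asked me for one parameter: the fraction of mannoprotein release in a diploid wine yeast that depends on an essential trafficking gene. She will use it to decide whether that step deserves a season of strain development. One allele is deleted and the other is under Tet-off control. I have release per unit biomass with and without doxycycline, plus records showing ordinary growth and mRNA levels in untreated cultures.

Untreated readings from a strain like this are already readings from a mutant. It lacks one allele and the other's native regulation, and release could be impaired despite ordinary growth and mRNA. Any such loss is invisible in my drug comparison, so we might abandon a step that matters. Here is what I need before sending a number.

1. I'll make an add-back by integrating the gene with its own promoter and terminator into the conditional strain, starting with about 1 kb of each flank.

2. I'll find a doxycycline dose that reduces the transcript while mostly sparing growth, then measure release from parent, conditional strain and add-back side by side, with and without drug, in independent cultures.

3. I'll call the parent's value W, the untreated conditional value U and the repressed value R. If the drug shifts the parent, I'll divide R by that fold change. Then I'll compute baseline U/W, repression R/U and their product, R/W.

4. The decision hinges on the baseline. If its confidence interval rules out a departure from 1 big enough to matter, my existing comparison will do. If U is low and the add-back restores it, the gene affects release even with R/U near 1. If rescue fails, I must consider a secondary mutation, a construct effect or a faulty add-back before crediting the gene.

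5. I'll confirm with an independent transformant. Heat or cell wall stress on untreated cells may also uncover hidden weakness. Since rescue restores dosage and regulation together, I'll include the heterozygous deletion if the model needs them separated.

Provided the controls hold, she gets 1 − R/W with its interval, and a warning that a true null could lose more. How often such strains start out impaired is not established, so I can't guess a correction. Until I have W, I can only say that doxycycline changes this strain by R/U.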